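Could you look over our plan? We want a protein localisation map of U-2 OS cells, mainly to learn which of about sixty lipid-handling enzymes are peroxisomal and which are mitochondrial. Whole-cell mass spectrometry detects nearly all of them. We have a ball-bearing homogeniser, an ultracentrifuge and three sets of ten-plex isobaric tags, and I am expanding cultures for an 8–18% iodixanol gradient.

I would use finely stepped differential centrifugation. Your gradient sorts by density and leaves these organelles close together in this line. Pelleting separates their profiles better, probably because mitochondria tend to be larger and sedimentation rate scales with diameter squared. Mixed pellets are fine if the distributions differ reproducibly.

1. Homogenise gently in isotonic, detergent-free sucrose, and clear unbroken cells at 200 × g.
2. Collect nine pellets at rising force, ending near 120,000 × g, plus the supernatant.
3. Label each replicate as one multiplex, and scale every profile to sum to one.
4. For each compartment pair, divide the mean Euclidean distance between marker sets by the mean distance within each set in turn. Ratios near one mean poor separation.
5. Merge unresolved classes, classify, and check cross-validated marker F1 scores.

Expect most trouble from peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.

The evidence is narrow, and laboratories get mixed results. In mouse liver, pelleting followed by denser iodixanol separates your pair well, with peroxisomes banding denser. Blot pilot fractions for catalase and citrate synthase before using your tags.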